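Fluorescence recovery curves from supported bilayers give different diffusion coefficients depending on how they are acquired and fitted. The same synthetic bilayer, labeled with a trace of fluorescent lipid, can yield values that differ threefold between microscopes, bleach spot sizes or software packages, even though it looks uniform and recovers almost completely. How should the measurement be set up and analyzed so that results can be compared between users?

Standardize on fitting the measured bleach profile. The likeliest culprit is using the nominal radius, which ignores diffusion during bleaching.

1. Fix the temperature, probe, buffer and substrate preparation, and calibrate pixel size.
2. Bleach a spot of about 10 µm radius for under a tenth of the recovery half-time.
3. Image immediately, taking ten frames per half-time for at least ten half-times.
4. Subtract background and normalize to prebleach frames and a distant reference region.
5. Use one shared script to fit a diffusion model starting from the first postbleach profile, or use Hankel transform analysis. Avoid exponential fits.
6. Repeat with double the radius, which should give the same coefficient.

Check each microscope with DOPC on glass, typically 1 to 4 µm²/s at room temperature.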